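Mapping read edges is meant to reveal where a bacteriophage's DNA ends. In Ion Torrent data, the edges can cluster short of the end, with a coverage step apparently backing them up. Both reflect one library, which for unknown reasons can miss the outermost sequence.

Fly rescue experiments are meant to reveal where a gene acts. But the regulatory fragment used to switch it on can itself impair behaviour, possibly by soaking up regulatory proteins, and every construct containing it may mislead alike. In both examples, the tests agree because they have inherited the same defect.

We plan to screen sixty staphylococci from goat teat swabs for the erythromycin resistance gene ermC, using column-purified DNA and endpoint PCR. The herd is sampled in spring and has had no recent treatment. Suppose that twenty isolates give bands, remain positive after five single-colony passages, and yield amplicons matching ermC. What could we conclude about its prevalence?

Match the parts before answering.

| Case | Agreeing evidence | Common dependence | Independent test |
|---|---|---|---|
| Phage | Edges and coverage | One library | Reading phage DNA directly |
| Fly | Different constructs | One fragment | An unrelated fragment |
| Isolates | Bands and their sequences | Amplification of any trace | Copies per genome |

We could conclude that ermC template was in twenty reactions. Reporting that a third of the isolates carry it might be a large overestimate.

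Persistence and sequence identity do not demonstrate carriage: signals a thousand to millions of times below carrier level can last through five passages. Run replicate qPCR for ermC and single-copy tuf, with quantified standards, a carrier, a noncarrier and an extraction blank. Count isolates with roughly one or more copies per genome, and list those around 0.001 or below as traces. Resolve intermediate values by testing separate colonies, and verify representatives by genome sequencing.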